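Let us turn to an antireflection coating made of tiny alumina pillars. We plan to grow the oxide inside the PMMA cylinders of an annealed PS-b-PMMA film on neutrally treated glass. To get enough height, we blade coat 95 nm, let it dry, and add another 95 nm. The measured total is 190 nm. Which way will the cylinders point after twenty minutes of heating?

Most people would consult a single 190 nm coat, but that assumes heat erases the boundary before ordering begins. Apparently, each layer can form domains first, and their orientation can survive the whole anneal. So examine an annealed 95 nm coat. If its cylinders are upright, predict two upright arrays that align and connect. Then compare cross-sections of the stack and an identically heated 190 nm single coat to see whether they do. That check matters, because the mechanism is inferred and stacking does not always favor upright cylinders.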